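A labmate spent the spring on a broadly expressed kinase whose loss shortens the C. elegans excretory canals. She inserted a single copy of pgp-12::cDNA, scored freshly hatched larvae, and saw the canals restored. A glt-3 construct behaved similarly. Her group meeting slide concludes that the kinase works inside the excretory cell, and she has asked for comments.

The slide should say that the data fit autonomy but cannot exclude other embryonic tissues. Both promoters drive reporters outside the excretory cell in embryos, when outgrowth begins, so their agreement does not settle the question. A single copy might be cleaner, but the evidence on extra expression is only qualitative.

Her priority is therefore to image single-copy reporters of those fragments in whole embryos, from the cell's birth to hatching. She should then repeat the rescue with the 785 bp preceding the T28H11.8 start codon, after checking its pattern too. It becomes visible at threefold and may miss lumen initiation, so only success would be decisive.

For necessity, she can tag the endogenous kinase with ZF1, express ZIF-1 from that fragment, and confirm loss in the excretory cell alone. Driver-only and tag-only, no-driver animals must hatch with normal canals. The latter matter because early somatic cells have their own ZIF-1. If the kinase is required then, she should use zif-1(gk117).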